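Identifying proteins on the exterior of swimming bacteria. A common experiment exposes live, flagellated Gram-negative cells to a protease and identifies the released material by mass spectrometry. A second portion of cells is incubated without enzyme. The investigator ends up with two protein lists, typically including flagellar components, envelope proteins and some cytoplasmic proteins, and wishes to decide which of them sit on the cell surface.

Subtracting one list from the other is insufficient, because secreted proteins need not contribute equally to both. Soluble exported proteins such as FlgM can appear only with trypsin, even when the control is fully digested. Trypsin-only detection therefore does not establish surface location.

1. Incubate washed, mid-log cells in PBS with trypsin, starting at 2 µg/mL for 15 minutes at 37°C. Run a no-trypsin control alongside.
2. Remove the cells and digest both supernatants with fresh trypsin for about 20 hours. This improves peptide yield and makes incomplete digestion an unlikely reason for absence from the control.
3. Before any comparison, classify hits as surface-anchored, secreted or cytoplasmic. This step matters most. Expect FlgM beside flagellin after treatment, with little or none in the control, and report such secreted hits as showing protease-dependent recovery.
4. Assess lysis in every strain and treatment using ribosomal proteins and elongation factor Tu. A secreted protein that does not track these markers is poorly explained by lysis.
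5. Investigate the cause if it matters. Flagellar damage might increase export, trypsin might free cell-associated protein, or peptides might survive cell removal and filtration better than whole proteins. Spike intact protein into a control before cell removal to measure losses, use inactivated trypsin to test the need for cleavage, and immunoblot pellets and supernatants to follow release. These checks are proposals that have not been validated for this question.

Missing peptides do not prove burial either. Even flagellin's most exposed domain may yield none, possibly because its fold resists trypsin.

The evidence is limited to identifications in Salmonella, with extension to motile E. coli a reasonable inference. It establishes no fold change, new synthesis or absence of secretion in controls. Do not expect empty controls from concentrated medium or long incubations, or this FlgM pattern without functional flagellar export.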